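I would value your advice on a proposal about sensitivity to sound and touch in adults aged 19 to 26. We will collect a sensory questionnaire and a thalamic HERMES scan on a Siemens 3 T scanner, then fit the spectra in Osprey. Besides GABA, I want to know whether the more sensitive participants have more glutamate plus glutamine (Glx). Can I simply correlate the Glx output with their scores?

HERMES yields Glx as a by-product of a scan tuned for GABA and glutathione. In your population and region, neither its sum nor its GABA difference spectrum reliably matches conventional short-echo-time PRESS on who has more, and no scale factor can reorder people. A sensory correlation therefore need not carry over. Because labs differ in what they find, check each estimate's Spearman correlation with PRESS, with confidence intervals, in your own paired scans. Acquire 35 ms PRESS in the same voxel for everyone, and use that for the main test against sensory scores.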